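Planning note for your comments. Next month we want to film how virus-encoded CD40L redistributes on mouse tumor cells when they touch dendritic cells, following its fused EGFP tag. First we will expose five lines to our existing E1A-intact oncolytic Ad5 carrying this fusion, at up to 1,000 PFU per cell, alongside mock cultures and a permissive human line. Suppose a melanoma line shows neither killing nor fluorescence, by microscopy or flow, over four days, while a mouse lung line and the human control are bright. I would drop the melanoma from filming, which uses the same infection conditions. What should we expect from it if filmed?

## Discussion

Mouse cells generally support human Ad5 replication poorly, so the absence of killing says little about transgene expression. The absence of fluorescence matters more, because fluorescence is exactly what the film would record. The bright human control shows that the stock and fusion work, and the bright lung line shows that the fusion can be expressed in at least some mouse cells.

The melanoma could still take up virus while failing to transcribe or translate the transgene. The fusion could also affect its own visibility, since CD40L can be shed or internalized, and EGFP dims in acidic compartments. These possibilities prevent calling the line uninfected, but each would still leave nothing useful to follow. A missed expression window is unlikely over four days, and negative flow cytometry against mock cultures makes a useful dim population unlikely too.

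The remaining difference is the addition of dendritic cells. Their CD40 could concentrate ligand at a contact, but there must first be enough fluorescent ligand to gather, and there is no particular reason to expect contact to switch on expression. Dendritic cells might acquire residual virus or show autofluorescence, though neither would represent redistribution on the melanoma.

Under the same infection conditions, the melanoma will very probably stay dark and yield no trackable CD40L signal. Dropping it is reasonable, and filming can proceed with the bright mouse lung line.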